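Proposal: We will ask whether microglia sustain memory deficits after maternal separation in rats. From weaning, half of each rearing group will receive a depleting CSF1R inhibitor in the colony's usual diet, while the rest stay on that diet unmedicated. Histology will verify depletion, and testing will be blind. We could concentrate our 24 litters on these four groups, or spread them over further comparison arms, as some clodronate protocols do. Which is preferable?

Review: Incomplete depletion is the standard objection, and your histology addresses it. A subtler question in any rescue experiment is whether delivering the control adds an insult of its own. In newborn rats, empty liposomes can alter microglia, and they or the injection may combine with stress to produce the deficit that clodronate then prevents. Such experiments need saline and uninjected arms.

For that to happen, the controls must undergo something extra. Yours keep eating their customary food, with no particles, needle or anesthetic, so they already show what separation does by itself.

Use the four groups. Estimate the separation effect on each diet within each sex, allowing for litter, and report the interaction with its confidence interval.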